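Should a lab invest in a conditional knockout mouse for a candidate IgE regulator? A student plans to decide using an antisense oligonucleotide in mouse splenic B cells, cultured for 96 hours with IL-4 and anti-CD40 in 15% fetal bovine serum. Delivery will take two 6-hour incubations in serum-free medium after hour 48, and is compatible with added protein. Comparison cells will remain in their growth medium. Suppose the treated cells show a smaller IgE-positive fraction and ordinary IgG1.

Question 1. Would that result justify making the mouse?

Answer. No. The delivery conditions alone give this pattern. Fetal bovine serum provides glucocorticoid activity, which acts directly on these B cells to support switching to IgE. Two 6-hour interruptions are enough to reduce the IgE-positive fraction, even when IL-4 and anti-CD40 are never removed. IgG1 is largely unaffected, so its normal value cannot show that delivery was harmless. With comparison cells left in serum, the student cannot separate the gene's contribution from the medium's.

Question 2. How should the experiment be run?

Answer. Above all, both delivery incubations need a supplement. Since protein is acceptable, use 2% B-27, which contains corticosterone and completely restores IgE switching.

Grow the cells for the first 48 hours in serum medium with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, then continue at half those concentrations. For each delivery, wash into serum-free medium containing 2% B-27, 5 ng/mL IL-4, 0.5 µg/mL anti-CD40 and either the targeting or a control oligonucleotide. After six hours, wash and restore serum medium with the stimuli. At 96 hours, measure both isotypes among live B cells by flow cytometry.

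If delivery could not tolerate protein, 100 ng/mL corticosterone or dexamethasone would replace B-27. Either restores IgE switching, without a guarantee of matching the serum level.

Question 3. Which comparison should decide the investment?

Answer. Compare targeting and control oligonucleotide wells that have shared every wash, serum-free incubation and supplement dose. Matching the withdrawal without supplementing would leave IgE depressed in both groups. Supplementing only one group would introduce another difference, because added steroid has effects of its own. With both groups supplemented alike, an IgE reduction can no longer be explained by a difference in medium. The student should run this version and make the case for the mouse only if the reduction persists.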